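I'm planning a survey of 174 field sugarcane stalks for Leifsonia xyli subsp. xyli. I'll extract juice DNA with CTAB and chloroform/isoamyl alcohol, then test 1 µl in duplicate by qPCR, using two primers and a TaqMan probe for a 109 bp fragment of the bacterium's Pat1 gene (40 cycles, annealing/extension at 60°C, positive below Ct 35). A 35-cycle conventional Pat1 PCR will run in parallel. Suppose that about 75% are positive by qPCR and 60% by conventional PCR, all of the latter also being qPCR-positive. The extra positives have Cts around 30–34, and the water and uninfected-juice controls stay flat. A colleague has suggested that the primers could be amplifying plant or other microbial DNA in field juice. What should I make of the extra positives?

Your figures mean about 130 qPCR positives and 104 conventional positives, leaving roughly 26 to explain. The bacteria pass from xylem into juice, lose some DNA to incomplete lysis and extraction, and are then sampled in just 1 µl. Those losses, and any inhibitors, push lightly infected stalks towards negative results. A Ct of 30–34 typically represents a few to a few hundred copies, which could easily give no visible band after 35 cycles.

Your colleague's idea would matter more with an intercalating dye. Here, an unintended product must also bind the TaqMan probe between the two primers to generate signal. Flat uninfected juice argues against amplification of cane DNA. Those controls can't represent every field microbe, but an organism would need to match all three sequences and occur in many stalks to explain the gap. That is unlikely, whereas a sensitivity difference predicts exactly your pattern: every conventional positive confirmed, and the extras all late.

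Carryover of real target between samples could also give late Cts. However, contamination sufficient to explain 26 of the 70 conventional-negative stalks should also appear in uninfected juice processed alongside them.

I would read the extras as real, low-titre infections that conventional PCR missed, and report about 75% positive by qPCR against 60% by conventional PCR. Repeat any discordant duplicates near the cutoff. Sequencing a few late products would help reassure your colleague, but these results give no particular reason to suspect cross-reaction.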